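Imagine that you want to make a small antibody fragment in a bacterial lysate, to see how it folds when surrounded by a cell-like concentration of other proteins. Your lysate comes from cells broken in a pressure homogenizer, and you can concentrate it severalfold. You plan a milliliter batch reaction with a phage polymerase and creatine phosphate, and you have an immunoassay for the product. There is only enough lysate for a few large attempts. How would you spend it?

Spend a little of it first on six small reactions, with one, two and three times the standard nucleoside triphosphates, at both your usual and your target lysate concentration.

Why bother, when more lysate means more ribosomes? Well, take E. coli freeze-thaw extract making superfolder GFP from a σ70 promoter. Push it to 80 mg/mL protein with creatine phosphate and standard NTPs, and about four fifths of the yield disappears. Double the NTPs and that reduced yield roughly triples. Give the same supplement to a dilute reaction and you inhibit it. The optimum moves with the extract, in all likelihood because more extract uses nucleotides faster. Your lysate, protein, polymerase and volume all differ, so take this as a prediction for your six tubes to test.

Here is how to set them up. Work out the final lysate concentration from protein alone, leaving RNA aside. For the standard dose, use 1.0 millimolar each of ATP and GTP and 0.67 millimolar each of CTP and UTP, and multiply all four together. Hold the DNA, energy source and incubation time constant. Add a seventh tube with dense lysate, standard NTPs and less magnesium. Then run your immunoassay with standards in matching lysate, and compare everything with the dilute, standard-dose tube.

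What would change my mind? If the dense reaction were flat or fell as NTPs went up, I would drop the supplement for your system. If lowering magnesium alone brought the yield back, I would give much more weight to the idea that NTPs help by binding magnesium.

Don't count on a bumper crop, either. If all you wanted were protein, I would send you back to dilute lysate. But your question needs the dense mixture, so take the best dense recipe, confirm it once at a milliliter, and then commit the rest.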